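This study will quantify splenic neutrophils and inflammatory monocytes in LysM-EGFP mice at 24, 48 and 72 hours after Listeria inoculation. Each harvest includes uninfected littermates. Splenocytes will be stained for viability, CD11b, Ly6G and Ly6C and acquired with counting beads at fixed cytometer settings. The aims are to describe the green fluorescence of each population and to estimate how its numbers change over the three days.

Cell identity will be assigned from surface markers before EGFP is examined. Among live CD11b-positive singlets, Ly6G-positive, Ly6C-intermediate events will count as neutrophils, and Ly6G-negative, Ly6C-high events as inflammatory monocytes. Absolute numbers will come from these gates.

We expect the severalfold EGFP difference seen at rest to collapse during established infection, leaving largely overlapping distributions. A cutoff taken from healthy littermates would therefore confuse changes in lysozyme promoter activity with changes in cell numbers. Because the onset is poorly documented, each harvest will be assessed separately.

For every animal, we will report the ratio of neutrophil to monocyte median EGFP. Overlap will be the sum of the binwise minima of identically binned histograms, each normalized to total one. Half that value gives the minimum classification error for equally abundant populations.

Convergence will be considered probably biological if controls separate and surface staining still resolves both subsets. Each subset will be compared with its own baseline to determine which changed. Wherever overlap is substantial, events identified solely by EGFP will be reported as myelomonocytic cells.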